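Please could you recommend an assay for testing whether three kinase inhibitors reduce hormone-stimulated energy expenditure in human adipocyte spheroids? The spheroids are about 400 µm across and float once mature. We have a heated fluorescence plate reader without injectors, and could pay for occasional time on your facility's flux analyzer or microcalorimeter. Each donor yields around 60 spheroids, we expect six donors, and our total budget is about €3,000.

I'd use the microcalorimeter, because it measures energy expenditure directly as heat and floating doesn't matter. Sensitivity is the main risk.

1. Get a quote for seven runs and pilot one, three and five spheroids per vial, with and without hormone, such as 1 µM norepinephrine. Check that the response outlasts the hour or two of equilibration.
2. If four per vial suffice, run vehicle, hormone, and hormone plus each inhibitor in triplicate, using all 60. Pretreat for an hour with matched DMSO. If three suffice, add inhibitor-only controls.
3. Compare within donors, looking for less heat with hormone plus inhibitor than with hormone alone. Report inhibitor-only controls separately, since subtracting them can create false inhibition if a drug raises resting output. Measure glycerol in the spent medium on your reader.

If the heat signal is too weak or brief, use the flux analyzer with single spheroids anchored in a little Matrigel.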